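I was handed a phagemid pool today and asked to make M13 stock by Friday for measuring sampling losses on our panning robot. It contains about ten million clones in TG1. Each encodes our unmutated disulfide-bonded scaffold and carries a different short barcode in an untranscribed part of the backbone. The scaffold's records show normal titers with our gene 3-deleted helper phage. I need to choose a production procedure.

My first question is whether the parent's record applies to this pool. It can mislead when a scaffold is heavily randomized, because some protein variants may harm their hosts. Superinfection can then yield several logs less phage, possibly because those variants spread between cells through F pili. For such a library, I would consider electroporating purified plasmid into F-negative cells already carrying the helper.

Here, though, all the diversity is in a barcode that is never expressed. Every clone makes the same protein, and that protein already packages well. There are no harmful protein variants to spread. Moving the pool into another strain would add work and an opportunity to lose barcodes.

I will superinfect as usual. I will start with enough cells to cover the pool generously, grow them to mid-log phase at 37°C, add helper and allow infection. After overnight growth with selection for both phagemid and helper, I will clear the supernatant, titer it on fresh TG1 and hand over the stock.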